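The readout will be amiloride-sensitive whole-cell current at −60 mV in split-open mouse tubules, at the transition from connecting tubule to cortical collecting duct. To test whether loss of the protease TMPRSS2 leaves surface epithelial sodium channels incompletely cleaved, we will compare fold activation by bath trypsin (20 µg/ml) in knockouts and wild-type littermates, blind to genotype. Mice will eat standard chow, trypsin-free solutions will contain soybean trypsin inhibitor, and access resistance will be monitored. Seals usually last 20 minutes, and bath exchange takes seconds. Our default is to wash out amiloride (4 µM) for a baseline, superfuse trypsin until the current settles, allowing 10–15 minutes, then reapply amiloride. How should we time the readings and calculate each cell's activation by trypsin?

A larger fold activation in knockouts would suggest more uncleaved channels, provided cleavage is the only thing changing between readings. The soybean inhibitor protects the baseline and clears in seconds, and you're watching access resistance. Trypsin at 20 µg/ml is nearly 1 µM, so I'd expect cleavage within a few minutes.

What else happens during 10 to 15 minutes without amiloride, then? Suppose the current is 300 pA. That's about 3 femtomoles of sodium per second entering a cell of around a picolitre, or 3 mM per second. The pipette removes it, but with exchange taking tens of seconds, sodium could still rise by tens of millimolar. That reduces the driving force and promotes feedback inhibition and rundown. A settled current could therefore be activation balanced against decline, with larger currents penalized most, so the error needn't cancel between genotypes. The final amiloride reading would also come near the end of the seal's life.

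Taking the peak would help, but it still depends on that competition. Could we cleave the channels while they're blocked? Amiloride at 4 µM stops about 95% or more of the current, acts in the pore away from the cleavage sites, and is too dilute to inhibit trypsin appreciably. Your fast exchange lets us uncover the current only when we need it.

So I'd keep amiloride on and take two baseline readings with identical washouts, each just long enough for unblocking, perhaps 30 seconds. Then add trypsin and repeat them at two, four and six minutes. Subtract the flanking amiloride current from each reading, and divide the six-minute value by the mean baseline, using the earlier points to judge whether activation has levelled off. Run some cells of each genotype through the same sequence without trypsin to correct for remaining drift, and compare log ratios with the mouse as the unit.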